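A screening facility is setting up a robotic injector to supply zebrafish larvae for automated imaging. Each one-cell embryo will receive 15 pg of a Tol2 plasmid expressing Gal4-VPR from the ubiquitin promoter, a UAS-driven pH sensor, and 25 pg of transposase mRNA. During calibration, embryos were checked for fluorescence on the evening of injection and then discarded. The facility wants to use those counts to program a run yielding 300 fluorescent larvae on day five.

**1. Why would the calibration counts badly overestimate the yield?**

They were taken too early to reveal driver toxicity. Gal4-VPR activates reporters within hours, but sustained, ubiquitous expression at this dose should leave essentially no larvae by day five.

**2. Can the robot compensate by injecting more embryos?**

No. The number required is 300 divided by the fraction that ends up healthy and fluorescent, which here approaches zero. Rare survivors probably express little driver. Switch to QF-VPR and put the sensor under QUAS. Most embryos tolerate that driver at the same dose, with similar early activation. Since both proteins carry VPR, the difference points to Gal4's DNA-binding domain, although the mechanism is unknown.

**3. How should the run be recalibrated?**

Thresholds need measuring locally, so try 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition across three clutches. Include transposase alone and a frameshifted driver with transposase. Score normal, deformed and dead larvae through day five, check sensor brightness, then recalculate and add a margin.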